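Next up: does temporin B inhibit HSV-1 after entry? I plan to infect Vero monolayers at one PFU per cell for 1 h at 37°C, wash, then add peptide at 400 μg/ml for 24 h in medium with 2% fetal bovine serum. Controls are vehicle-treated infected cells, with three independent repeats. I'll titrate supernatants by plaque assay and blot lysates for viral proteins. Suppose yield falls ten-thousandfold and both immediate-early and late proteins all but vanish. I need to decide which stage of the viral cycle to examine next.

Let's start with the dose. Temporin B weighs about 1.4 kDa, so 400 μg/ml is roughly 290 μM. It is an amphipathic peptide that permeabilises membranes, and we would expect mammalian cells to start suffering at tens of micromolar. We are applying several times that for 24 hours, with little serum to bind it. To explain our result, the damage would have to involve most of the monolayer, which is likely at this dose. Dying cells make neither viral proteins nor progeny, and our vehicle control cannot reveal that.

Could the peptide instead be destroying released virions, or carrying over into the plaque assay? Either could cut titres substantially. But at one PFU per cell, about 63% of cells are already infected when we add it, and those should still make plenty of viral protein. Near-total loss of even immediate-early proteins fits host cell failure much better. A specific early block could look similar, but we could only believe it in healthy cells.

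So we shouldn't choose a stage yet, because the likeliest reading is cytotoxicity. We should first treat uninfected Vero cells with roughly 5 to 400 μg/ml for 24 hours in the same 2% serum, measuring ATP and LDH release and inspecting the monolayers. Then we repeat the infection well below the toxic threshold, blotting equal culture fractions for a host protein too. If inhibition persists, timed addition can locate the step. If it disappears, we have no evidence of post-entry activity, and direct action on virions is the better next test.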